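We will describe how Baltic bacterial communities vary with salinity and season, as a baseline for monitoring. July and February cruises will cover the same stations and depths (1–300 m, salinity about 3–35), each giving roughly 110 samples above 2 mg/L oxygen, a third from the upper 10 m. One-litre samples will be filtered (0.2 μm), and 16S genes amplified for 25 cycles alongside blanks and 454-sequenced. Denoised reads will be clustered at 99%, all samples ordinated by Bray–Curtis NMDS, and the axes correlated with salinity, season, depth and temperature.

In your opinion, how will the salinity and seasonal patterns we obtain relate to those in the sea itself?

Your patterns should reflect the real ones in the oxygenated Baltic in July and February. Expect strong turnover along the salinity gradient, from freshwater-related through brackish to marine communities, and a seasonal separation that is clearest near the surface.

Pooling depths could manufacture a seasonal difference if one cruise sampled much more deep water than the other. Here, stations and depths are matched and surface samples make up a third of each set, so both seasons carry the same depth structure. Salinity does rise with depth, but depth could only masquerade as salinity if the saltier samples were all deep. A transect spanning 3–35 includes a large horizontal gradient, covered by roughly 35 surface samples per cruise. Where deep July samples plot near February ones, that will reflect the cold water that really persists beneath the summer thermocline.

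Extraction and PCR biases will shift the proportions of individual taxa, but they are shared across samples and should preserve contrasts this large. The ordination should give a sound baseline for those two seasons.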